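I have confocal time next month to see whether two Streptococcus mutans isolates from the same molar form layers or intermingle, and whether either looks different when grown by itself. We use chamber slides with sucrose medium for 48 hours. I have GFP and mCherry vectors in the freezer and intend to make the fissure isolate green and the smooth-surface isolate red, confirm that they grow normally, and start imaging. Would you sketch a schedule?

Leave the colors undecided for now, and transform each isolate with each vector. One isolate can become clumpy with an mCherry construct that leaves another's structure intact, which could look like natural segregation in your mixture. Normal growth would not clear the label. This is sparsely documented, so test your own combinations.

Spend your first sessions on six monocultures, comprising the four transformants and both parents. Prepare them on at least three independent occasions, with fluorescent dextran for glucan and one counterstain distinguishable from the other signals. Sample five fields or more, scoring lawn or aggregate growth, coverage, clump size and depth. Set aside any transformant, green included, that reliably strays from its parent beyond replicate differences.

Use later sessions for an acceptable green and red pair, grown individually and 1:1 at equal total inoculum. Run both pairings if all four qualify, or switch vector or reporter if neither pairing does. Judge layering from side views and overlap, and compare each strain's height and volume per area with its own monoculture.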